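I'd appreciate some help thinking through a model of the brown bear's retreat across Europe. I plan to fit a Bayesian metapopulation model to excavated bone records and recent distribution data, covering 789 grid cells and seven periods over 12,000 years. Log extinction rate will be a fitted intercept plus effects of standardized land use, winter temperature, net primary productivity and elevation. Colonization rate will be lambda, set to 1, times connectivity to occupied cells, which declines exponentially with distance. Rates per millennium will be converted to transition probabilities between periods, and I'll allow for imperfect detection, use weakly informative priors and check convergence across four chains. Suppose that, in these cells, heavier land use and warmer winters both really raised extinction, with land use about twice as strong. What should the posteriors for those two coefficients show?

Fixing lambda at 1 deserves examination because widely spaced occupancy records constrain the balance of colonization and extinction better than either absolute rate. If lambda is too large, the model needs more extinction to match the same occupancy. Since extinction is modelled on a log scale, that common multiplier is absorbed mainly by the fitted intercept, leaving the slopes to describe relative differences among cells and periods. Compensation is imperfect away from equilibrium, but substantially changing a twofold contrast would require colonization errors that are large and aligned with one predictor. Nothing given suggests that, and refitting with lambda at 0.5 and 2 would show the sensitivity.

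Land use and winter temperature may also covary, allowing their coefficients to trade off. Near collinearity would be needed to make them inseparable, and 789 cells across seven periods, with different histories of warming and farming, should provide useful independent variation. Sparse bones will mainly widen the intervals, given that detection is modelled.

Both posteriors should therefore lie mainly above zero, with land use centred at roughly twice the temperature coefficient per standard deviation. Their ratio will be less precise than their signs, and the intercept and absolute turnover rates remain conditional on the chosen lambda.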